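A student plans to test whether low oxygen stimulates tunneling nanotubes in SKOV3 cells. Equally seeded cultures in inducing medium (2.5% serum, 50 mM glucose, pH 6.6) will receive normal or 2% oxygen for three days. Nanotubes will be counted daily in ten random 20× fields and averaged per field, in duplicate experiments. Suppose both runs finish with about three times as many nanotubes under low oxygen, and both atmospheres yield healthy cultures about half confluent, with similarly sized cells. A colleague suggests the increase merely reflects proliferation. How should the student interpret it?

A count per field depends on both the number of cells present and the number of nanotubes each forms, so the colleague's suggestion is reasonable in principle. Oxygen can alter growth, and equal seeding does not guarantee equal numbers three days later.

The size of the required difference settles the matter. If nanotubes scaled directly with cell number, the low-oxygen cultures would need about three times as many cells. Even if they scaled with the number of possible cell pairs, roughly 1.7 times as many would be needed. With similarly sized cells, a control at 50% confluence would then correspond to about 85% confluence in the second case, and to more than a full monolayer in the first. Both cultures are instead about half confluent. A rough 20% error in judging density would explain only a 1.2- to 1.4-fold difference.

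Selective cell loss or retraction fibres from shrinking cells could also distort the counts. However, both cultures are healthy and their cells are similar in size, so neither is a likely source of a threefold change. The acidic, low-serum, high-glucose medium is shared by both groups.

The student should interpret the result as evidence that 2% oxygen increases nanotube abundance per SKOV3 cell, by roughly threefold, in this inducing medium. Proliferation does not account for it. Counting cells in the existing images and reporting nanotubes per cell would make that explicit, although the counts alone cannot distinguish faster formation from longer nanotube survival.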